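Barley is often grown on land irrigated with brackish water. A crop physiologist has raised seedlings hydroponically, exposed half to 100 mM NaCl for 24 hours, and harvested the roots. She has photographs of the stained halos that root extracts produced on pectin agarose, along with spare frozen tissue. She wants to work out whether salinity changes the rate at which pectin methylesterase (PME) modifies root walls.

A halo forms as PME diffuses from a well and removes methyl groups from pectin, exposing charges that bind ruthenium red. Its area increases with activity, though not proportionally.

Write activity as A = E × f(c), where E is the amount of enzyme and f(c) is its activity per unit in ionic environment c. In the roots, the treated-to-control ratio is:

R = (E_treated / E_control) × [f(salted wall) / f(control wall)].

Extraction and loading replace both wall environments with the gel. The second factor becomes f(gel) / f(gel), which equals one. Her photographs therefore report only the first factor and would miss any stimulation of existing enzyme.

To expose the second factor, hold E constant and vary c by putting the same extract on gels with and without salt.

1. Make at least three independent extracts with 500 mM KCl, so that extraction introduces no NaCl.
2. Cast 0.1% highly esterified pectin and 1% agarose in 12.5 mM citric acid and 50 mM Na₂HPO₄, pH 7.0, adding either water or 100 mM NaCl.
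3. Load each extract on both gels at 5 µg protein in equal buffer volumes, with boiled controls. Incubate overnight at 37°C, stain, and compare areas within extracts.
4. Since a gel only approximates a wall, measure the product in the roots. Boil 2–3 mg of alcohol-insoluble residue twice for an hour in 250 µL water. Spot 5 µg sugar from the pooled supernatants on nitrocellulose and probe with the antibodies 2F4 and JIM5. Include aliquots de-esterified with Na₂CO₃ at pH 11.
5. Check whether co-treating plants with the PME inhibitor epigallocatechin gallate reduces any salt-induced de-esterification.

Unchanged E, higher f with salt and inhibitor-sensitive de-esterification together support activation in roots without proving it. The evidence for this behavior comes from Arabidopsis, and the base gel already holds about 100 mM sodium, so run a NaCl dose series to establish barley's response.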